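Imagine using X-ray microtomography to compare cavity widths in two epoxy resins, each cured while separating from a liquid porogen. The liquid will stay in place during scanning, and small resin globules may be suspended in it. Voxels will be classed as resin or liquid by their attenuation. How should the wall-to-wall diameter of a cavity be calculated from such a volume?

Most people would double the greatest distance to resin. In an empty spherical cavity, that gives its diameter, D. Now add a central globule of diameter d. The liquid spans radii d/2 to D/2, so its farthest point from resin lies midway, (D − d)/4 from either surface. Doubling gives (D − d)/2: even a minute, correctly classified globule halves the answer.

Therefore search both resins for islands, checking adjacent slices to exclude struts. Keep automated values for clear cavities. Measure the others manually across the globules, and report them separately as approximate diameters.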